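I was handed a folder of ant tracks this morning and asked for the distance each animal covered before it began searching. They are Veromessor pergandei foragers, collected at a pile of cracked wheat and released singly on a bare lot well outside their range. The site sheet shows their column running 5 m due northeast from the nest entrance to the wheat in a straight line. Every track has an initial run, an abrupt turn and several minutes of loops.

I need a rule for where search begins, and the usual one is the first sharp turn. When would that mislead me? It can fail after a bent outbound route, because a displaced ant may turn onto the next leg's bearing, even well short of the bend and with no trail or familiar scenery. In that case I would have to test the headings after the turn before naming it.

This column was straight from nest to wheat. The only homeward bearing is southwest, 225°, and there is no further leg to switch to. The usual rule is reasonable here.

I'll mark the first turn of more than 60° that each ant maintains for at least 20 cm, and score that point as search onset. Then I'll measure its distance from release and check that the initial runs centre on 225°. I'll send back the individual distances, their mean and its 95% confidence interval, with the 5 m route length alongside and the turn criterion stated.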